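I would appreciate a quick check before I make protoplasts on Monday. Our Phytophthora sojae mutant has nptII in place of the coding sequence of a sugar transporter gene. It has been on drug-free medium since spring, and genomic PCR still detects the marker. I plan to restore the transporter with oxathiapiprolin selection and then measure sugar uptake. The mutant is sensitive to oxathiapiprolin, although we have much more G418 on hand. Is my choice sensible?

Go ahead with oxathiapiprolin. Switching markers can be unnecessary when nptII arrived on a selection plasmid and later lost all detectable expression and resistance. In your mutant, nptII itself replaced the target gene, so that route does not apply and a different selection is the right choice. Transform with the complementing construct and the oxathiapiprolin resistance marker, keeping a no-plasmid control. Purify colonies through single zoospores, genotype them, and compare transporter transcript with wild type at the appropriate stage before measuring uptake.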